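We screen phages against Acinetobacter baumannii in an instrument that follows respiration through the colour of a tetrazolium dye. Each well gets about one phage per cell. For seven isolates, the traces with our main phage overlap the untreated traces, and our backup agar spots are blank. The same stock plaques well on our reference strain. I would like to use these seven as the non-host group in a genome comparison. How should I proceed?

Check for progeny before assigning that group. Respiration, like growth, can look normal while phage multiplies, and agar can miss the same hosts. Inoculate triplicate broth cultures of each isolate with roughly 10^4 PFU/ml and grow them for three days, diluting 1:100 daily. Titre the filtrates on your reference strain, where progeny will be visible. Two dilutions leave only about 1 PFU/ml of input, so titres far above a cell-free control identify hosts, provided uninoculated cultures yield no plaques. Keep an isolate in your group only if phage disappears there while thriving in a parallel reference culture.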